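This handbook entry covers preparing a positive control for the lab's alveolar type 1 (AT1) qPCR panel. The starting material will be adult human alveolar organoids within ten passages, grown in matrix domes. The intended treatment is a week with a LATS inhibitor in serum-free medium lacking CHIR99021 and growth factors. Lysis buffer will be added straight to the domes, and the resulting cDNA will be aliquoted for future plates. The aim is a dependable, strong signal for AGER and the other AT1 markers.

Use the intended treatment. Its drawbacks matter when an experiment requires living single cells, because the organoids end up small and vacuolated and can resist dissociation. Such experiments call for the inhibitor in complete expansion medium, with a monitored digestion and a count of live AGER-positive cells. Here the domes are lysed directly, so cells contribute RNA without having to be separated alive.

1. Expand the organoids for 10 days in complete medium. Growth is poor after withdrawal, so most of the material must be built up beforehand.

2. Harvest a few untreated domes into lysis buffer and freeze the lysate. This provides a baseline against which to confirm induction.

3. Switch the remaining domes to serum-free medium containing the LATS inhibitor, without CHIR99021 or growth factors. This combination induces AT1 markers strongly. Retaining the factors would give a mixture that includes SFTPC-positive cells, and the extra growth is unnecessary for this control.

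4. Treat for 7 days, feeding every 2–4 days to replenish the nutrients and inhibitor. A compact, vacuolated appearance is normal under these conditions and does not mean that the batch has failed.

5. Remove the medium, add lysis buffer to the domes and homogenise thoroughly. Pool several domes, since small organoids each supply little RNA. No TrypLE step is needed.

6. Purify and quantify the RNA, then reverse-transcribe equal amounts from the treated and baseline samples. Include a reaction without reverse transcriptase to reveal any signal from genomic DNA.

7. Run the AT1 panel with the lab's reference genes. Normalising to these allows the two samples to be compared despite differences in input.

8. Once the markers are clearly above baseline, aliquot the cDNA to limit freezing and thawing, and adopt this withdrawal-plus-inhibitor batch as the positive control.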